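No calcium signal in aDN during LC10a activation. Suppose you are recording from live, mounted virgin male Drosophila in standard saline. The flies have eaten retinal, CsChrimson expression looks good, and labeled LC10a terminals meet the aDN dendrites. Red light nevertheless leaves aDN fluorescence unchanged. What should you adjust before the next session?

The usual move is to try other pulse patterns, but inhibition keeps this response hidden across several of them. Instead, incubate the brain for 15 minutes with 50 µM CGP54626 and 150–300 µM picrotoxin. The upper dose gives more signal. Restimulate in the mixture while imaging dendrites at the contact, where the response shows clearly.

Unprompted activity can accompany picrotoxin, so run vehicle-only and drug-treated, retinal-free controls. If the signal follows each stimulus and neither control shows it, log a functional pathway that required disinhibition to detect.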